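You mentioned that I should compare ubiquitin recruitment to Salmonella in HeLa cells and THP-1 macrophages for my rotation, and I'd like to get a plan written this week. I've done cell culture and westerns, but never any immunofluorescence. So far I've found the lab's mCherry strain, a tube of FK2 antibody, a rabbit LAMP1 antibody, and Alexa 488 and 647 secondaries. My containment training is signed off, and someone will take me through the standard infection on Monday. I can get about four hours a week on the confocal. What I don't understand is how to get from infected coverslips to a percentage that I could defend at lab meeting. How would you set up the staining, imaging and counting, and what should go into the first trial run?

I'd score the percentage of intracellular bacteria with a ubiquitin coat, and make the first trial HeLa only, fixed one hour after infection, around the usual peak. Include uninfected, secondary-only and single-colour coverslips to check background and bleed-through.

Fix in 4% PFA for 15 minutes, wash, and block for 30 minutes in PBS with 3% BSA and 0.1% saponin. Keep saponin in both antibody steps, as its effect is reversible. Apply FK2 and LAMP1 antibodies for an hour, trying 1:200 and 1:500. Wash three times, then give anti-mouse 488 and anti-rabbit 647 at 1:500 with DAPI for 45 minutes in the dark. Check that your secondaries match those species, since FK2 is mouse. Wash and mount, never letting the coverslips dry. Staining face down on 40 µL drops on Parafilm saves antibody.

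Use the 63x oil objective, sequential channels and z-stacks at 0.5 µm steps, with fixed, unsaturated settings. Choose fields using only DAPI and mCherry. Allow roughly 20 to 30 minutes per coverslip, so four hours covers about eight.

In Fiji, blind the filenames, mark bacteria in the red channel with Cell Counter, then score ubiquitin and LAMP1. Define positive beforehand, for example a rim brighter than nearby cytoplasm around at least half the bacterium. Something like 10 to 20% in HeLa would be reasonable. LAMP1 can't prove that a bacterium is inside, because cytosolic ones lack it too. For the real comparison, borrow an anti-Salmonella antibody and stain external bacteria before permeabilising, using a 405 secondary in place of DAPI and a third host species.

Then add PMA-differentiated THP-1 cells, blocking their Fc receptors with human IgG, and compare 1, 2 and 4 hours. Count 100 to 200 bacteria across at least 30 cells per condition in three independent infections, and plot each infection's percentage, because your n is three.

FK2 also stains cytosolic ubiquitin, which secondary-only controls miss, so a line with brighter cytoplasm could score falsely low. Such masking varies between labs and may not affect your cells, so check at identical settings that typical rims from each line would stand out in the other. If so, score as planned. If not, report recruitment as not reliably assessable, and consider staining bacteria and vacuoles from a postnuclear supernatant of both lines, though damaged vacuoles may not survive isolation.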